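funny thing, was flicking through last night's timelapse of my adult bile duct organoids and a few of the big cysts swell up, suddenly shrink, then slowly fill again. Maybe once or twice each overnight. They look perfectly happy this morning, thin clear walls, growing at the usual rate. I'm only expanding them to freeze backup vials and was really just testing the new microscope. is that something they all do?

Yes, that's normal for cystic organoids, especially the big ones, though you won't catch every one doing it. Bile duct cells secrete chloride and bicarbonate into a sealed lumen, and water follows. Pressure builds until a small gap opens between cells, fluid escapes, and the wall reseals and starts filling again. Once or twice a night with thin clear walls and normal growth is nothing to worry about.

Carry on expanding, and freeze them as you normally would, ideally as fragments from actively growing cultures a few days after a split, since large intact cysts tend to recover less well. And keep the clip, because it would make a nice lab meeting slide.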